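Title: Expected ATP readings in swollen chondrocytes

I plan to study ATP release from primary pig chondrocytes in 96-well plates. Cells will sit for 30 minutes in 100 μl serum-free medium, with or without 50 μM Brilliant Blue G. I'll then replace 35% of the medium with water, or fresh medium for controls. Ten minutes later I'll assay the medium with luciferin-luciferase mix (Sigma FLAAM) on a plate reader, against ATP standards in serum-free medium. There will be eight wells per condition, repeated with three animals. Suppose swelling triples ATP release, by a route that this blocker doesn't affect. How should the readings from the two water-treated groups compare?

Both water-treated groups release the same ATP, which undergoes the same dilution and, presumably, similar breakdown by cell-surface nucleotidases. The samples should therefore reach the assay with about equal ATP. However, one also carries Brilliant Blue G, at roughly 33 μM if the replacement contains none, with no serum to bind it.

Luciferase converts that ATP into light peaking near 560 nm, well within the dye's strong absorption band. With an extinction coefficient of roughly 40,000 per molar per centimetre, the sample has an absorbance above 1 per centimetre. Allowing for reagent dilution and a few millimetres of depth, a rough loss of a quarter to a half of the light is plausible, with more in reflective white wells. Any direct inhibition of luciferase would add to this. Dye-free standards convert the missing photons into missing ATP.

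Dilution of salts by water can also raise luciferase output, but this affects both swollen groups equally.

The Brilliant Blue G group should therefore read substantially lower despite identical release, falsely suggesting inhibition of the pathway. Each group needs ATP standards with matching dye concentration and medium dilution, or an internal ATP spike. After that correction, the two water-treated groups should agree, at about three times control release.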